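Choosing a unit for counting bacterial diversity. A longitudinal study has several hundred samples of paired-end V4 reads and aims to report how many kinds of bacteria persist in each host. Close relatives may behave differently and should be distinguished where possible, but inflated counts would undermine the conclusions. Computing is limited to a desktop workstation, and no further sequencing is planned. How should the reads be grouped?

Use amplicon sequence variants (ASVs) from DADA2. They resolve single-base differences while removing most sequencing errors, and several hundred V4 samples are manageable on a desktop with 16 to 32 GB of memory.

Remove primers with cutadapt, filter at about two expected errors per read, and keep at least 20 bases of overlap. Learn errors separately for each run, denoise sample by sample, merge pairs, and remove chimeras, organelle reads and contaminants. Pseudo-pooling improves detection of rare residents, at about twice the runtime and some risk of extra false positives.

The main remaining inflation comes from differing 16S copies within one genome. Flag nearly identical ASVs with matching taxonomy that covary tightly within a host. Ratios alone cannot decide, since distinct organisms can track each other and true copies can drift as strains change. BLAST both against whole genomes of that taxon and its relatives, and merge them if both match exactly at separate loci in one genome, in roughly the observed ratio. Otherwise leave them unresolved, since draft assemblies often collapse copies. Your hosts' strains may differ from the references, so report counts with and without merging flagged pairs.

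Define persistence beforehand, for example as detection at 75% of a host's visits, and compare hosts at equal read depth and numbers of visits.

Finally, cluster the ASVs at 97% with VSEARCH as a conservative check. That is also the better unit for comparison with older OTU studies, although it merges many species. Describe your counts as persistent V4 variants, because even different species can be identical across this region.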